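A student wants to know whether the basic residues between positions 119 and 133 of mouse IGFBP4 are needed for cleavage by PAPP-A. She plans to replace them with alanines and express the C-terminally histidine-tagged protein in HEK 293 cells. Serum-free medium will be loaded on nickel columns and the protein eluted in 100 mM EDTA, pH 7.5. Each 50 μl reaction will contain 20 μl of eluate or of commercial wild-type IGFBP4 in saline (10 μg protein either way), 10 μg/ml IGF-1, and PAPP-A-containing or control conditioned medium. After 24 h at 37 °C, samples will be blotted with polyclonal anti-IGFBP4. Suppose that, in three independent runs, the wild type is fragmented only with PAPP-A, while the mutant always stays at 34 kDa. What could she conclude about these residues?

My first thought is that the mutant carries a histidine tag and has been through a nickel column, while the commercial wild type has not. Could the tag block cleavage? It is small and sits at the C-terminus, roughly a hundred residues from the cleavage site in the central linker. It would have to disrupt folding or IGF binding severely to give complete resistance over 24 hours, which seems unlikely.

What comes off the column with the protein worries me much more. Putting 20 μl of 100 mM EDTA into 50 μl gives 40 mM EDTA, and only in the mutant reactions. PAPP-A is a zinc metalloproteinase that also needs calcium. Could other metals use up the chelator? The medium supplies roughly a millimolar of calcium and magnesium, and stripped nickel probably adds a few millimolar. That leaves tens of millimolar free EDTA, ample to inactivate the enzyme. I would expect wild-type IGFBP4 to stay intact in that buffer too, in all three runs.

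So she could conclude nothing about these residues. They may matter, but the mutant would remain at 34 kDa either way. I would have her dialyse or desalt the eluate thoroughly into a calcium-containing assay buffer, or elute with imidazole and then exchange the buffer, and compare it with tagged wild type prepared identically. Adding commercial wild type to a reaction containing the mutant preparation would show whether any inhibition remains. Only if wild type is cleaved under matched conditions while the mutant survives can she credit the substitutions.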